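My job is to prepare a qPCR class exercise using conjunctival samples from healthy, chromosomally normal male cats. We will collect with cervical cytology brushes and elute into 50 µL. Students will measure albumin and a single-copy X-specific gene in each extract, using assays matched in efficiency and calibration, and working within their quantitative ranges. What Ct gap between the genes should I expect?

The brush makes me pause, because a tool that scrapes well need not deliver well. Cells must also be reached, retained and released. On healthy cat conjunctiva, a soft flocked swab recovers about five times more DNA, probably through better fit and perhaps better handling of scant material.

That loss may well occur here. To mislead us, though, it would have to affect one side of the comparison more than the other. Both genes come from the same cells in the same extract, so collecting fewer cells delays both curves equally.

A male cell has two copies of albumin and one of the X-specific gene. I expect albumin to cross the threshold about one cycle earlier, whatever the yield. I'll use the brushes as planned.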